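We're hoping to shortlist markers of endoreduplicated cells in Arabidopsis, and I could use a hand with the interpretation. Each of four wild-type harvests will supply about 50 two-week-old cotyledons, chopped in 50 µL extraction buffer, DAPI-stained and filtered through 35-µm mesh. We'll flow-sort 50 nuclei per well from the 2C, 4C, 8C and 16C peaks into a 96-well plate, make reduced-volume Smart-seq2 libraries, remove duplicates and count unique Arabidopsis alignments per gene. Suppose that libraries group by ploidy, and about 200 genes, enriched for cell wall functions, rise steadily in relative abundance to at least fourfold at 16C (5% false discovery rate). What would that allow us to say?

Fifty nuclei contain little RNA, so contamination deserves consideration. However, counting only Arabidopsis alignments excludes most reagent and handling contaminants. Ambient RNA from chopping is shared across a harvest's fractions and should matter most in the RNA-poor 2C wells, while leakage between wells would generally blur differences. To create a fourfold rise by dilution alone, background would have to supply roughly three quarters of the 2C counts, and it would shift nuclear transcripts broadly. That is a poor explanation for a selective, graded rise in 200 functionally related genes.

Ploidy also tracks cell identity. Guard cells and many vascular cells are 2C, whereas 16C nuclei come largely from big, expanded cells such as pavement cells. This could account for much of the cell wall signal, but it limits causal claims rather than the shortlist, since a marker need only distinguish the cells concerned.

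The result would support these genes as candidate markers of endoreduplicated cells in two-week-old cotyledons, with transcripts forming an increasing share of nuclear polyadenylated RNA as ploidy rises. The enrichment fits cell expansion, without showing that endoreduplication induces the genes. Those with low 2C and strong 16C signals are the best candidates for reporter or in situ validation against nuclear DNA content.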